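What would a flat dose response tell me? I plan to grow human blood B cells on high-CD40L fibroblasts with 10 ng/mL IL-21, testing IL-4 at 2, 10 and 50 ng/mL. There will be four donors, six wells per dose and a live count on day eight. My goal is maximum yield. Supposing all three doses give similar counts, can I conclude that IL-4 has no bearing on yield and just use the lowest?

Every arm of your comparison contains the ingredient you want to judge. If an effect is already near its full size at the smallest dose, all the arms share it, and it vanishes from the differences between them. That applies to harm as much as to benefit, including harm that depends on another input you never vary.

IL-4 can depress B-cell viability and yield in this system at only 1 ng/mL, which is below your whole range. Strong CD40L expression makes matters worse, for reasons that remain unproven. Three matching counts could thus be three equally impaired cultures. You could say that the dose matters little between 2 and 50 ng/mL, but calling IL-4 irrelevant might build a substantial loss into every later expansion.

Add wells with no IL-4, plus 0.1 and 1 ng/mL if you have room. Repeat the series on a low-expressing feeder, randomise the positions, and record viability alongside absolute counts. I would expect IL-21 alone to win, with the larger IL-4 penalty on the strong feeder. If so, omit IL-4 for expansion. Save it for IgE switching, and then use around 4,000 low-expressing feeders per 1,000 B cells for better growth through the first week.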